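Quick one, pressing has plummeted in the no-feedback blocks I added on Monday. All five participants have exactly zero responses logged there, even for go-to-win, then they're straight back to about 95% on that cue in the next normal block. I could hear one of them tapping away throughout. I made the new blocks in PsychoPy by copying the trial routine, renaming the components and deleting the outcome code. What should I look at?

The presses are almost certainly being lost in the code or logging. Most likely, the outcome code you deleted also set or saved your response variable.

Open a raw CSV and look for the new keyboard's .keys and .rt columns, then work through these:

1. If those columns contain presses, your data are safe. Either the deleted code wrote the column you analyse, or your analysis still reads the old component name. Restore the scoring and addData lines, or merge the columns.
2. If the custom scoring is still there, check it for the old keyboard name. It may be reading a component that never runs in these blocks.
3. If the columns are missing or show only None, compare the new keyboard with the original. Check that Store isn't set to nothing, that the allowed keys are right, and that its start and duration don't depend on a deleted variable or an old component.

If the CSV has nothing, try the .log files. At a suitable logging level they hold timestamped keypresses, which you can align with cue onsets to recover your five participants.

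Before the next session, run a short block of each type yourself, pressing on known trials, and take that file through your full analysis.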